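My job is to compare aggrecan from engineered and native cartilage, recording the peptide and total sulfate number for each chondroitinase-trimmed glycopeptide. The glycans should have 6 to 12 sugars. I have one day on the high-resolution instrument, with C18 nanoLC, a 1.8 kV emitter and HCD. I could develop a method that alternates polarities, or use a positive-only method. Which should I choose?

Alternating feels safer because sulfate is labile. I notice, though, that I am using "labile" as if it described the molecule under all conditions. A bond that gives way in a violent step may hold during a quiet one, probably because it gains less energy there. A precaution aimed at the quiet step may then just consume measuring time.

My violent step is fragmentation, and negative survey scans would be protecting ionization. They would take time from weak precursors. If either tissue yields little material, I could miss glycoforms and wrongly call them absent.

I will take the positive-only method. What decides it is a particular observation about these glycopeptides: HCD removes sulfate extensively, but gentle nanospray appears to remove little. I can identify each peptide from HCD at 30% and 40%, then count its sulfates from the precursor at 120,000 resolution, requiring a match within 10 ppm.

That observation rests on one setup, so in my first file I will overlay precursors separated by 79.9568 Da. Resolved peaks would support true glycoforms. Large, exactly coincident peaks would make me soften the source and label the counts already collected as minimums.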